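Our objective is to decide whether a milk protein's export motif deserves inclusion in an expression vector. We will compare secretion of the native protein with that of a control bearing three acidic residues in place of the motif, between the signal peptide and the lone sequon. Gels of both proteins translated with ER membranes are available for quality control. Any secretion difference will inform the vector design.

These bands arise as entering chains are cleaved and glycosylated, which can happen despite adjacent receptor binding during translation. Acidic replacements can leave a normally cleaved chain one glycan lighter, its intact sequon unused, confounding our comparison.

Because evidence is limited, laboratories differ and some acidic mutants retain glycans, we will check both translations and cells. Acceptor-to-glutamine versions of both proteins will serve as standards. Comigration with both, plus a PNGase F shift in native protein only, will indicate loss. We would then compare secretion between those standards, first confirming that the intact-motif version is secreted.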